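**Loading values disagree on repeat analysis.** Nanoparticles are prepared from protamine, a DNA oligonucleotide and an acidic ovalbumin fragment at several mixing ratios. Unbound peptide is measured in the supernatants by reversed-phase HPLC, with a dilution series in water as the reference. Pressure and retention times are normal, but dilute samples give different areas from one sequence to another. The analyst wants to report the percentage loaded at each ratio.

**What to suspect.** Some acidic peptide may be staying in the system until the next injection, particularly from concentrated solutions with little protamine. This inflates dilute samples that follow. It also flattens the calibration, making loading look too small. Extending the gradient to 98% acetonitrile may not help, but adding the same amount of protamine to every vial can.

**Procedure**

1. Clear the particles first so that added protamine cannot shift binding. Start with two spins of two hours at about 21,000 g and 4 °C, transferring the liquid in between.
2. Make independent duplicates of at least four peptide concentrations in water.
3. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, including those with residual protamine. This supplies an additional 75 µg/mL.
4. Inspect each vial for turbidity.
5. Use a C18 column with 0.075% TFA, running roughly 3.5–66.5% acetonitrile over 15 minutes with detection at 215 nm. Verify that protamine is resolved from peptide, and place standards before and after the samples.
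6. Fit the curve to pre-spike concentrations, which cancels the dilution. Loading (%) equals 100 × (1 − supernatant concentration / total applied concentration).

**Verification**

1. Inject the top standard with and without the spike, each followed by a protamine-only blank. Peptide should be negligible in the blank after the spiked standard.
2. Establish that peptide area is steady from 75 µg/mL protamine up to the highest total you expect. Try a bigger spike if the area climbs or carry-over remains.
3. Add a known amount of peptide to a real supernatant and measure its recovery.

**Cautions.** Cloudiness or coelution makes the spike unsuitable. It worked for a pair that stayed clear and needed an oligonucleotide to form particles. If yours precipitates, try acidifying the standards and separated supernatants before spiking, then validate again. The evidence is qualitative and covers one peptide on one instrument. The size of the bias is unknown, and ion pairing is only a possible explanation, so let your own checks set the final dose.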